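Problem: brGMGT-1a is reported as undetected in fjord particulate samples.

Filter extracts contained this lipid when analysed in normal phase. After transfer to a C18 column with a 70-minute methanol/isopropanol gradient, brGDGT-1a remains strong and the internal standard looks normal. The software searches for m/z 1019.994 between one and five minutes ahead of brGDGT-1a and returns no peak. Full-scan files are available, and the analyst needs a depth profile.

The window is probably too early. Bridging shortens C18 retention for isoprenoid tetraethers, but expect brGMGT-1a to follow brGDGT-1a, with twin maxima about 0.4 and 0.7 minutes behind it. Re-extract the mass at 3 ppm tolerance and inspect that minute, tail included, before checking elsewhere. Fragment each candidate to exclude brGDGT-1b, which shares the formula but readily sheds an entire alkyl chain. Integrate both peaks once confirmed. These offsets are known from only one method, so establish yours with a characterised extract before saving the new window.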